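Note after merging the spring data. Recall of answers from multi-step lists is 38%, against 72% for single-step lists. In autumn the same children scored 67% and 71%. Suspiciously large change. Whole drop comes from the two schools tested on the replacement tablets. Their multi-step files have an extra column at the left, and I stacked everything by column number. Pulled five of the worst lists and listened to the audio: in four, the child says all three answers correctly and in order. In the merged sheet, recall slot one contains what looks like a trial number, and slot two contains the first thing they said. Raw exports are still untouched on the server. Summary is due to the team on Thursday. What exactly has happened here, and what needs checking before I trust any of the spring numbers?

This is almost certainly my merge. Stacking by position shifted the replacement tablets' multi-step data one column right, so the trial number was scored as the first answer, the first answer as the second, and the second as the third. The third spilled into the next field or was dropped. Perfect recall would therefore score about zero, which fits the audio. The raw exports are intact, so this should be fully recoverable.

Before trusting the spring numbers, I need to do the following.

1. I'll set the bad merge aside and compare headers across every school, tablet and list type, identifying the extra column and checking that units and missing-value codes match.

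2. I'll rebuild from the raw files by column name, making the script stop on unexpected or missing columns. Everything derived needs recomputing, since IDs, correct answers, timings and exclusions may also be affected.

3. I'll confirm that row counts match the exports, each child has the expected lists without duplicates, values are plausible and IDs link to autumn. Scores from the other schools should come out unchanged.

4. I'll rescore the five lists. Four should now be perfect, and the fifth should match whatever the child said. Because I picked those for being the worst, I'll also check about 20 random lists per affected school and 20 from elsewhere against the audio, covering both list types.

5. I'll tabulate recall by school, list type and slot for both terms, and check whether autumn used the same merge code. If those two schools are still low, I'll look at presentation timing and response capture on the replacement tablets.

As a quick cross-check, if shifted lists score zero and the rest about 67%, those schools should account for roughly 43% of multi-step lists.

The 38% stays out of Thursday's summary. If the checks aren't finished, I'll report the unaffected schools against their own autumn scores, marked provisional.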